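A glance at a flat blot can get a weak activator of the receptor TIE2 labeled inactive. In blood-vessel lining cells, it may switch on the receptor only where cells touch. Grinding up whole cells probably buries that local response under all the receptor that stayed idle.

Likewise, two T cell cultures can need the same antigen dose for a half-maximal response, although one holds a few far more sensitive cells. The ordinary majority fixes the midpoint. Both readouts merge distinct populations and lose what one of them is doing.

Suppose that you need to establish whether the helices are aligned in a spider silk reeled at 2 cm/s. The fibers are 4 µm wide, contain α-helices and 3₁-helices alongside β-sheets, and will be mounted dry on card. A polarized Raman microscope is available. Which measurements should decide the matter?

The obvious choice, helical amide I at 1658 cm⁻¹, merges two populations too. Whereas idle receptors and ordinary T cells merely dilute a signal, the two helix types have opposite polarizations when aligned. They can probably cancel outright and imitate disorder, though evidence is limited. Greater sensitivity would not help, so consult additional bands.

1. Record parallel and perpendicular spectra over 1150–1750 cm⁻¹, preserving relative intensities.
2. Fit them with shared peak positions, widths and shapes.
3. From heights, calculate P = (I∥ − I⊥)/(I∥ + I⊥) at 1658, 1266, 1241 and 1416 cm⁻¹. Never trust 1241 alone, as it includes β-sheet.
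4. If 1658 is near zero but 1266 and 1416 are polarized, infer oriented helices. Report "consistent with random" only if all four are near zero with small errors.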